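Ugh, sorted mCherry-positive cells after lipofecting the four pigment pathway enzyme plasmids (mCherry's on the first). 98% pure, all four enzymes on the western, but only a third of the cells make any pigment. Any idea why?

Most likely, only about a third of your cells have enough of all four enzymes. The mCherry sort selects for the first plasmid, and the western averages the population, so all four bands can appear even if most cells are missing one. Lipofected plasmids do tend to travel together, but uptake doesn't guarantee expression. With four, half or more of the red cells may fail to express the full set, though the share depends on your cells and protocol.

The quickest check is to sort dim, middle and bright mCherry cells and score pigment in each. A rising fraction points to delivery or dose, but a flat one doesn't rule out a missing enzyme. If your antibodies work for immunofluorescence, stain for the other three enzymes and compare pigmented with unpigmented cells, which tests this directly and can also identify the limiting one.

For the next attempt, give each plasmid its own reporter, in channels where the pigment doesn't fluoresce, and collect cells positive for all four. Use single-plasmid transfections for compensation, and set each gate on cells given every plasmid except that one. Premix all four thoroughly before adding lipid and keep total DNA constant, since more tends to add toxicity without improving co-expression. Until you have the reporters, collecting the brightest 20% or so of healthy red cells may help, but won't guarantee the full set.

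If unpigmented cells turn out to have all four enzymes, consider time and substrate supply next. Pigment can take days to become visible, so score again 24 to 48 hours later, and supplement any precursor or cofactor the pathway needs. Enzyme imbalance is also possible, which you can test by doubling each plasmid's share in turn. If the brightest cells look sick or make less pigment, suspect a toxic intermediate and favour the downstream enzymes.

For a lasting fix, or if channels are scarce, put the pathway on two plasmids with two enzymes and a different fluorescent marker each, then sort double positives. Check that the enzymes tolerate the extra residues if you link them with 2A peptides. If you need pigment beyond a few days, integrate the constructs with piggyBac and pick pigmented clones.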